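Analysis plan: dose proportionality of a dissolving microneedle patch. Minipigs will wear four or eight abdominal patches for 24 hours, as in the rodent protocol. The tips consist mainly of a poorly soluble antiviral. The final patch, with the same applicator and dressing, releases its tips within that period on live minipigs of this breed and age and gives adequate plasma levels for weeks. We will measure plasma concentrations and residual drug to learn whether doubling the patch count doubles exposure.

**Wear time.** A schedule borrowed from rodents fails when high-load tips are still undissolved at removal. This happens with large, dense islatravir patches thumb-pressed onto minipigs, where dissolution can take two days or more. Here, the final patch already releases its tips and sustains adequate exposure in the live target species after the planned wear. Nothing is preventing a depot from forming, so 24 hours stands.

**Steps.**

1. Randomize animals to patch count, balancing body weight between groups. Record application and removal times and any detached patches.
2. Assay unworn patches from the study batch. Define the applied dose as mean content multiplied by patch count, and express it per kilogram.
3. Assay used patches, dressings and skin wipes. Report applied dose minus recovered drug as an upper bound on the amount absorbed.
4. Collect plasma before dosing, during wear, at removal and through the established follow-up period. Use identical times in both groups, and fix the handling of values below the quantification limit before analysis.
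5. For each animal, report peak concentration, time to peak, last quantifiable time and area under the curve (AUC), calculated by the trapezoidal rule over a common interval.
6. Estimate the absorbed fraction from intravenous reference data as F = (patch AUC / patch dose) ÷ (intravenous AUC / intravenous dose). Use total AUC where the terminal phase is well defined, and otherwise state the interval covered.
7. Compare log-transformed, dose-normalized AUC between groups. Back-transform the difference to obtain the geometric mean ratio and its 90% confidence interval, then repeat for peak concentration. Plot individual values alongside the summaries.

**Decision.** Exposure will be called proportional if the intervals fall within limits agreed before dosing. The study will proceed with removal at 24 hours in both groups.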